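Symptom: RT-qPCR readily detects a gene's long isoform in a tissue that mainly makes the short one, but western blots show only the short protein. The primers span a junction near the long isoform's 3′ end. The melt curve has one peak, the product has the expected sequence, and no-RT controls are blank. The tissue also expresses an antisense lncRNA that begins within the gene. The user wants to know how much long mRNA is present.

**Possible cause:** The lncRNA's promoter may also produce a sense transcript that joins an unannotated first exon to the host's remaining exons, as at Trdn in mouse heart. Its distal amplicon is identical to the long isoform's, so it passes all of these checks.

**Remedy:** Redesign with the forward primer upstream of the internal promoter, amplifying across a splice junction absent from the short isoform. Calibrate both assays to a tissue rich in the long form. If the distal estimate is much higher, use 5′ RACE to confirm an internal start at your locus.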